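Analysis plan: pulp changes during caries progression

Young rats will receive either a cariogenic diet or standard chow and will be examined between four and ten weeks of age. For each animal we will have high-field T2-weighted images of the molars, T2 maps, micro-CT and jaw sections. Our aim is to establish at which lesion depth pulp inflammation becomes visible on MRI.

The primary outcome will be signal pattern across adjacent slices. Horn brightness will not count as disease, because nearly all sound molars show it and moderate caries looks similar.

Teeth will be staged by micro-CT as sound, middle-third, inner-third or exposed. Scans before six weeks will be analyzed separately because apices may be open. Against age-matched sound teeth, readers will record one of three findings:

- Brightness confined to the horn is indistinguishable from normal.
- Brightness extending through the coronal pulp suggests spreading inflammation.
- A focal dark zone at an exposure suggests severe inflammation.

Secondarily, we will divide the local pulp maximum beneath the lesion by the deep masseter maximum in that slice, checking muscle stability on T2 maps. We expect this ratio to distinguish only exposed pulps, where it falls, since advancing inflammation widens the bright area without detectably raising its peak.

Because diagnostic accuracy is unknown, we will verify that held-out sound teeth score negative and compare readings with CD43 and CD68 staining. Early pulpitis will be determined by histology.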